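Leaf reflectance indices are meant to estimate water without harvesting the plant. In wheat, however, some rate the underside of a leaf wetter than its top, probably because tissue structure or composition also alters the reflected infrared. Comparing different faces can therefore mimic an irrigation effect.

ChIP-seq is meant to locate proteins by sequencing the DNA captured with them. Certain sites are overrepresented in the starting material, probably through easier breakage and recovery, and so look occupied. Both methods mislead when the things compared differ in a second quantity that reaches the readout.

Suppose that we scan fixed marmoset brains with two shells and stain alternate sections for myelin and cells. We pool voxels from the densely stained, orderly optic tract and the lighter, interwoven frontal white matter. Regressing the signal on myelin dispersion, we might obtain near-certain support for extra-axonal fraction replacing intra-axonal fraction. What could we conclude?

The pooled regions contrast in two respects, and an estimate based on one will carry the influence of the other. Here myelin density corresponds to leaf structure or DNA yield. We could conclude that dispersed regions look poorer in axons, but not that dispersion itself tracks axonal fraction. Unlike DNA yield, density cannot simply be divided out, because its contribution must be estimated.

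In macaque white matter, anticorrelated density wins unless the stain metrics are fitted jointly. The competing signal patterns differ chiefly by a small spherical mean shift, which density provides. Test for this in marmosets as follows.

1. Calculate area fraction and dispersion for each stain, and inspect their correlations.
2. Regress each shell's mean and anisotropy on all four centred metrics, including an intercept.
3. Multiply each slope by its metric's 0.1th to 99.9th percentile range, bootstrap voxels for the covariance, and rescore.
4. Compare winners with the separate fits. Accept orientation dispersion only if its predicted pattern matches, including effectively unchanged means.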